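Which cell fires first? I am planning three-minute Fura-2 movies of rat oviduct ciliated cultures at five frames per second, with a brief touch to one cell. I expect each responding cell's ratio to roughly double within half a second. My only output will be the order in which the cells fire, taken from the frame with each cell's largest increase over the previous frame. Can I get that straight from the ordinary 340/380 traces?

Yes, you can. The ratio in these cultures can drift over minutes when the two wavelengths decline at different rates, and that matters if you measure amplitude or recovery against a fixed baseline. You are only locating a large, abrupt jump. Whatever its cause, slow drift adds very little between frames 0.2 seconds apart, so it needs no correction here. Calculate R(n) − R(n−1) for every frame n of each responding cell, find the maximum, and sort the cells by that frame, treating those that share a frame as tied.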